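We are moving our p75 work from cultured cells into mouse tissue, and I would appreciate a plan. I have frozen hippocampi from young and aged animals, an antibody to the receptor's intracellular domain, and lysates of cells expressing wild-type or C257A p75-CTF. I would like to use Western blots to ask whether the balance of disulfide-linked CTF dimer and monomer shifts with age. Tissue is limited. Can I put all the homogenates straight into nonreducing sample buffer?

Hold most of the material back until you have seen a pilot blot. In cell lysates, reductant-free p75-CTF can smear and leave only a weak monomer band, which is easily mistaken for extensive dimerization. There, 1% β-mercaptoethanol appears to resolve the smear with Cys257-linked dimer still present. Hippocampal extracts may behave differently, so let your own tissue decide.

1. Run a little extract without reductant, using your wild-type and C257A lysates to locate the dimer at about 50 kDa. If the tissue lane is clean, keep that buffer.
2. If the fragment smears, try 1%. Split one dimer-containing extract equally, with no β-mercaptoethanol in one tube and 1% final in the other.
3. Give both the same heating and run them on one gel with spare lanes between them, because reductant diffuses.
4. Check that the smear diminishes while the dimer keeps its intensity.

If it does, process both age groups identically at 1%, state that final concentration, and present the aged ratios relative to the young ones.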